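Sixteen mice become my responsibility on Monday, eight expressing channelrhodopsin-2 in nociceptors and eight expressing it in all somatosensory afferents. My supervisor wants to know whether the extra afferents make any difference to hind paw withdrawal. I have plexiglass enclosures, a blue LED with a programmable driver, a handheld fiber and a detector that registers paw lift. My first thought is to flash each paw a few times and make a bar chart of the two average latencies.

Withdrawal latencies in these lines depend on how the light arrives. Brief pulses separate them only modestly. Under a slow ramp, the nociceptor line withdraws early and consistently, while the all-afferent line withdraws much later on some trials. Most of that spread is within individual mice. My bar chart would miss it twice, by using only flashes and by averaging the trials.

So I need both waveforms. Abrupt light synchronizes spikes more than gradual light, and channelrhodopsin-2 desensitizes during sustained exposure, so I can't use one as a stand-in for the other.

I'll mount the LED under the floor, since that is far steadier than holding the fiber. A short pilot will set peak intensity and trial spacing. I'll acclimate the mice, aim only at a stationary paw and let the detector do the timing.

For pulses, I'll find each animal's 50% withdrawal threshold with five 100 ms pulses at each of five intensities, then give three pulses at each step above threshold. That gives me thresholds and intensity-latency curves. For ramps, each mouse gets seven trials in which the light rises over 15 s and cuts off at withdrawal.

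I'll keep every trial and plot the cumulative latency distribution for each line and waveform. For each mouse I'll calculate the median and the coefficient of variation, which is the standard deviation divided by the mean, keeping pulse intensities separate. My sample size is eight per line, because repeated trials on one animal aren't independent replicates.

My supervisor will ask why the lines diverge, and that is unsettled. Touch afferents might inhibit nociceptive transmission in the spinal cord, or a difference in light sensitivity might leave one line hovering near threshold. The measurements are useful either way.

On Monday I'll program both waveforms, and the final figure will show each mouse's median and coefficient of variation under pulses and ramps side by side.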